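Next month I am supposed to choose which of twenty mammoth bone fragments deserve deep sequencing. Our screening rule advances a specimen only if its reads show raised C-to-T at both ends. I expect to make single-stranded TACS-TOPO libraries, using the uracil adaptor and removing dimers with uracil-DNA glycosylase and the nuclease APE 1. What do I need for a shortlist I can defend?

A rushed shortlist would reject genuine mammoth DNA. Ancient TACS-TOPO libraries lose their 3′ C-to-T under that dimer treatment, so good bones would fail our rule. Normal yields, mapping rates and 5′ damage would hide the preparation's fault from me.

I need a first adaptor with its uracil swapped for a dSpacer, a stable residue missing its base, and I must omit both enzymes. That retains damage at each end. I will gel-check the poorest extracts' libraries, where dimers are harder to suppress this way, and rank the bones only from dSpacer libraries.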